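Whose needs does a standard condition meet? The usual buffer for making RNA was developed around one enzyme, T7 polymerase, and is mildly alkaline. Related enzymes may peak sharply on the acidic side, so screening them in that buffer hides much of their ability.

A standard number can do likewise. Simulations that shrink all ionic charges by one factor can treat magnesium adequately yet understate calcium binding, probably because calcium holds on to more charge. Either way, uniformity rewards the candidate that best fits the default.

Exercise.

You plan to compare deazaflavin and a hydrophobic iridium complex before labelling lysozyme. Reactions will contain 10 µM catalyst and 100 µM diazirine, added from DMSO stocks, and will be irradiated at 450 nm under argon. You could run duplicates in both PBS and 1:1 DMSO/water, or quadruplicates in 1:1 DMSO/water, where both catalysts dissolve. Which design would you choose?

Solution. The second design rests everything on a setting that accommodates one candidate, and so confuses ability with tolerance of that setting. DMSO/water matches the T7 buffer or the single charge factor, and iridium matches T7 or magnesium. Deazaflavin would appear less active than it can be, and might be wrongly rejected.

That direction comes from its chemistry: light-excited deazaflavin converts DMSO into dimethyl sulfone, hastening its own decay. Expect conversion to be incomplete after 15 minutes in half DMSO, although it can finish within about five in PBS.

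Choose the first design. Combine 980 µL PBS with 10 µL each of 10 mM diazirine and 1 mM catalyst, so that the stocks provide the only DMSO, 2%. Sparge for 10 minutes and measure at 1, 2, 5 and 15 minutes. Note any iridium precipitation, and give most weight to PBS, the medium closest to your lysozyme labelling.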